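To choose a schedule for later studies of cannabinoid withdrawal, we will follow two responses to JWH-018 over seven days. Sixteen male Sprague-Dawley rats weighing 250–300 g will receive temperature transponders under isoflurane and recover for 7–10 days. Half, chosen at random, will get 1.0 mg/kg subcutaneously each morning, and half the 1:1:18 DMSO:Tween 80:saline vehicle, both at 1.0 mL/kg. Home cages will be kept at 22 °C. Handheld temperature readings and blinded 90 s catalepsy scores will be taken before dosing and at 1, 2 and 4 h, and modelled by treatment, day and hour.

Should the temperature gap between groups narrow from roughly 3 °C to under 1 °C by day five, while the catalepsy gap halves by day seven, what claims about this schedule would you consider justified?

A shrinking gap could come from either group, so consider the controls first. Handling and injection can warm a rat by roughly 0.5–1 °C, and this fades with habituation. However, both groups share the handling and the small solvent dose, and much of the warming subsides within an hour. Even if the drug suppressed that response so that it failed to cancel, habituation could not plausibly explain a change exceeding 2 °C.

Repeated catalepsy testing can also teach rats to stay in position. Both groups get equal practice, so controls would need a large, selective rise to halve the gap. Their raw scores and the predose readings would reveal that. Treated scores at the 90 s ceiling would tend to hide early tolerance.

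You could therefore claim that 1.0 mg/kg daily produces tolerance in these male rats, substantial for hypothermia by day five and partial for catalepsy by day seven. Hypothermia adapts faster as measured, although the different scales prevent a firm comparison of the underlying mechanisms. The schedule is a reasonable candidate for your withdrawal work, but showing dependence will require a rimonabant challenge or observation after dosing stops.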